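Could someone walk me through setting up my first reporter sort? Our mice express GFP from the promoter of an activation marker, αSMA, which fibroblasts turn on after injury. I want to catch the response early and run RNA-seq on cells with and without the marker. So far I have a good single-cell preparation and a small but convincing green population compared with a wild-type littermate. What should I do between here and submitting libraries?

Above all, find out what is in your GFP-negative gate. A reporter can trail its protein by days. Four days after cardiac infarction, expect αSMA-GFP to miss around four fifths of αSMA-positive cells, although most green cells are real. By day ten, agreement should be good both ways. Your wild-type control cannot reveal the missed cells, because they have no signal.

1. Run a pilot at your exact harvest time. Exclude immune, endothelial and mural cells, and co-stain the fibroblasts for GFP and intracellular αSMA.

2. Set thresholds with injured nontransgenic tissue, fluorescence-minus-one controls and uninjured fibroblasts, all processed alike.

3. Measure sensitivity s, the share of αSMA-positive cells showing GFP, and purity v, the share of GFP-positive cells containing αSMA. Also record p, the share of fibroblasts containing αSMA.

4. Calculate contamination of the negative gate as c = p(1 − s)/(1 − ps/v). If p were 0.5, s were 0.2 and v were 0.9, then 45% of your supposed negatives would be positive. Do this even with good sensitivity, since c rises with p.

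5. Choose the design. With s and v above 90% and c below 10%, sort live on GFP. If agreement is poor, you can validate a later day, accepting that the biology will differ.

6. If you need the early day, sort on the protein. Apply fixable viability dye and surface antibodies, fix and permeabilize under RNA-preserving conditions, and stain αSMA with RNase inhibitors. Collect antibody-positive and antibody-negative fibroblasts, keeping green cells out of the negative tube. Test RNA quality first, and use fixation-compatible extraction and library kits. If the cells must stay alive, report reporter-positive cells versus a mixed population.

7. Check αSMA protein and Acta2 RNA in the sorted fractions, especially the negative one.

The timing rests on limited evidence from one line in heart, and lag is the likely but unconfirmed cause. The cutoffs and fixed-cell route are suggestions, so let your pilot decide.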